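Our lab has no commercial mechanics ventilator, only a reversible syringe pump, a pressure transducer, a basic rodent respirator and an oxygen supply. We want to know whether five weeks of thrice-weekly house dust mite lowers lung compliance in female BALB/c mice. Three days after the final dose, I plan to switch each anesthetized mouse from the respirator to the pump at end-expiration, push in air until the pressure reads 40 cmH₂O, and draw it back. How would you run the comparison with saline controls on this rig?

Degas the lungs before the pump stroke, and make compliance from the resulting full-range pressure–volume loop your primary outcome.

The stroke you describe begins with air in the lungs, which makes it a partial loop. In female BALB/c mice on your schedule, partial loops show only a slight drop in compliance, along with modest changes in curve shape. Loops begun from degassed lungs show a drop of about a third. Both reach 40 cmH₂O, so your high peak pressure will not close that gap. Borrowing an oscillometry system would not close it either, since compliance measured that way is nearly normal without a bronchoconstrictor.

1. Calibrate the pump and transducer, check for leaks, and record a stroke with the outlet sealed. That lets you correct for gas compression and tubing expansion.
2. Deeply anesthetize the mouse, cannulate the trachea and start the respirator.
3. Record your planned partial loop now if you want it. Degassing is terminal, so every other mechanics measurement has to precede it.
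4. Maintaining deep anesthesia, ventilate with pure oxygen and then seal the airway. The blood absorbs the trapped oxygen and the lungs collapse.
5. Switch to the pump without admitting air. Ramp to 40 cmH₂O, then withdraw to −10 cmH₂O, recording pressure and volume throughout.
6. Calculate compliance as the change in corrected volume divided by the change in pressure, using the same part of the curve for every mouse.
7. Express the deficit as 100 × (saline mean − exposed mean) / saline mean.

Compliance depends on lung volume and inflation history, so your two strokes measure different quantities even though one pump delivers both. A low value from the degassed lung does not prove that the tissue is stiffer or that ordinary breathing is impaired. Plumb the oxygen line into the rig, and write up your main result as full-range compliance.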